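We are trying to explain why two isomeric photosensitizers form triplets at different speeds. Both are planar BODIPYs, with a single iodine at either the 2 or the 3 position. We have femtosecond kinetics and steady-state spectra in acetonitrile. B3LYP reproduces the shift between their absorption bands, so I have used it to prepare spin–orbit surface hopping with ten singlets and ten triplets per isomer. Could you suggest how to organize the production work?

First find out whether the upper states in that set are at the right energies. Among them should be charge-transfer excitations from iodine's in-plane lone pair. These nπ* states couple to ππ* states by hundreds of cm⁻¹, while the low ππ* states manage only a few among themselves. B3LYP tends to place them an electronvolt or more too low. Since mixing varies roughly with the inverse square of the gap, your isomer difference could be an artifact despite the good spectra.

For each isomer, extend an ADC(2) calculation until the nπ* and lowest C–I σ* excitations appear in both spin manifolds. Compare B3LYP, M06-2X and BHLYP using an identical triple-zeta basis and pseudopotential, identifying states by their orbitals because root numbers will shift. Exclude any functional that seriously underestimates either group, then choose one with good ordering for both isomers, even if S1 comes out high.

Recount the roots needed to retain the strong partners, and check couplings along excited-state relaxation and out-of-plane bending. The accuracy of the resulting crossing times is largely untested, so compare them with your kinetics before assigning a mechanism.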